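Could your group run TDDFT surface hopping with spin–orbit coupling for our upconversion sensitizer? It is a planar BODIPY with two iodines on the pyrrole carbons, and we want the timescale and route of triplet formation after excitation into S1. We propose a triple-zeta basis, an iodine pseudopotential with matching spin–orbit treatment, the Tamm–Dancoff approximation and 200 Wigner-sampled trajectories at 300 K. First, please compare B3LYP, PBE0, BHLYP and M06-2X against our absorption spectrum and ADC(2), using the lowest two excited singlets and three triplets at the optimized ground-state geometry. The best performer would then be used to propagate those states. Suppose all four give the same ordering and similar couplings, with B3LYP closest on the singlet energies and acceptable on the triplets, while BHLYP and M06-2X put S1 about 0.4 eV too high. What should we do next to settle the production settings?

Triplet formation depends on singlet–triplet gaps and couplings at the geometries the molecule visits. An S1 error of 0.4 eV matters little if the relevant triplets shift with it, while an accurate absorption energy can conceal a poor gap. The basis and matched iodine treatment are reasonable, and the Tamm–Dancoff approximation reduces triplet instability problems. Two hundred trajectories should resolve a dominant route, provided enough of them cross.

What would make them cross within the five proposed states? These are probably all ππ*, and symmetry leaves little coupling between such states in a planar molecule. Four functionals agreeing on small couplings says little about the heavy-atom effect. That requires perpendicular p orbitals on the same iodine, and hence states involving its in-plane lone pair or the C–I antibonding orbital. Lone-pair excitations move charge onto the ring, so B3LYP's modest exact exchange risks placing them too low and exaggerating their mixing with the populated states.

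Symmetry does not give their energies. Evidence from tests on iodinated BODIPYs, though limited, puts the nπ* states around 2 eV above S1, with B3LYP too low by upwards of 1 eV. A few spare roots could easily miss them.

The next step is to run ADC(2) and all four functionals with about ten singlets and ten triplets, extending the count until the nπ* states of both iodines and the lowest σ* states appear. Reject any functional that badly underestimates them, which will probably favour M06-2X or BHLYP. The dynamics should then include these strongly coupled high states, with the state count taken from that benchmark.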